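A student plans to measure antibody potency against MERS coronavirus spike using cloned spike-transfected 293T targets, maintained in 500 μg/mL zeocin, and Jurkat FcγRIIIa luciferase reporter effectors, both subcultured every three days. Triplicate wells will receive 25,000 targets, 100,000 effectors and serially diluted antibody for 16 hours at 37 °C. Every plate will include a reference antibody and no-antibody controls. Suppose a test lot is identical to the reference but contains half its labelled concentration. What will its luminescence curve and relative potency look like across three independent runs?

The test curve will be parallel to the reference, with the same baseline and maximum, but shifted twofold to the right on the labelled concentration axis. Its apparent EC50 will double, giving a relative potency near 50% in all three runs, with ordinary assay scatter.

Each dilution contains half the stated amount of an otherwise identical antibody, so twice the nominal concentration is needed for the same FcγRIIIa signal. Drift in spike or receptor expression with passage could change brightness and absolute EC50 between runs. However, the test and reference share the same cells on each plate, so such changes affect both equally and cancel in the EC50 ratio.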